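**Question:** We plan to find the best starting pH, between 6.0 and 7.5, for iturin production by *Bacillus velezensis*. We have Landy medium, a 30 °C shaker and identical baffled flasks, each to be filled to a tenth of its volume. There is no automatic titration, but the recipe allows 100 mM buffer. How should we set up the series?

**Best answer:** Aeration is the usual concern, but equal, shallow fills cover that. Think instead about whatever you add at 100 mM. A helper that abundant can change the process through interactions too weak to matter in traces. In photocatalysis, concentrated ascorbate, supplied to donate electrons, can dissolve the dye aggregates that do the work, probably by displacing their counterions.

Your helper is the buffer. Choosing by pKa would put MES in the acidic flasks, and any inhibition would be blamed on acidity.

In *B. subtilis*, 100 mM MES can give about sixfold less mycosubtilin than MOPS. For your species this is only a suspicion, so compare both at pH 6.5 before admitting MES. Otherwise use 100 mM MOPS throughout, accepting extra drift, especially from 6.0. Measure pH and product every 12 hours for at least 72, since in *B. subtilis* surfactin can arrive late while mycosubtilin declines.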